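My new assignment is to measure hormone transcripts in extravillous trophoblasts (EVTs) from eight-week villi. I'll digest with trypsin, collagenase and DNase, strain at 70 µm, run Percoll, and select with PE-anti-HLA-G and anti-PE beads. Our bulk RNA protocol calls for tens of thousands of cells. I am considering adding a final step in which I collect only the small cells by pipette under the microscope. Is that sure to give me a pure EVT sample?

A bulk profile arises from everything the column retains and I then lyse. With this preparation, that can include multinucleated syncytiotrophoblast fragments, despite the strainer and gradient. They are loaded with CGB transcripts, so without a check I could report their hormone expression as belonging to EVTs. They may be captured through weak antibody binding or just get stuck, and I can't assume either.

So is picking sure to work? No. It is workable for small numbers of cells, but its completeness, its EVT losses and its practicality at my scale aren't established. I need to find out whether I need it, and then whether it delivers.

1. Before lysis, I'll stain an aliquot with Hoechst and go through about 600 objects. Fragments are around 25–80 µm wide with 5–15 nuclei, while EVTs are smaller with one. I'll look for cell boundaries so that I don't count clumps as syncytia.
2. If I find none, they are below roughly 0.5%. I'll keep the protocol and spot-check later preparations, staying wary of transcripts as abundant as CGB.
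3. If I find some, I'll pick a modest pool of small mononucleated cells and a separate pool of fragments. I expect high HLA-G and MMP2 in the first and high CGB in the second. CSH1 and PSG genes can't settle identity, since EVTs can express them too.
4. I'll compare CGB by qPCR between the picked cells and whole eluate, normalized for input. Much more in the eluate means the fragments matter to my answer.
5. If they matter and are too numerous for picking, my first attempt will be a strainer of about 20 µm. I'll count again afterwards to learn how many fragments remain and how many EVTs I lost.

I'll proceed in bulk if the counts and CGB comparison support it. Otherwise, I'll switch to a low-input assay on picked, verified EVTs.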